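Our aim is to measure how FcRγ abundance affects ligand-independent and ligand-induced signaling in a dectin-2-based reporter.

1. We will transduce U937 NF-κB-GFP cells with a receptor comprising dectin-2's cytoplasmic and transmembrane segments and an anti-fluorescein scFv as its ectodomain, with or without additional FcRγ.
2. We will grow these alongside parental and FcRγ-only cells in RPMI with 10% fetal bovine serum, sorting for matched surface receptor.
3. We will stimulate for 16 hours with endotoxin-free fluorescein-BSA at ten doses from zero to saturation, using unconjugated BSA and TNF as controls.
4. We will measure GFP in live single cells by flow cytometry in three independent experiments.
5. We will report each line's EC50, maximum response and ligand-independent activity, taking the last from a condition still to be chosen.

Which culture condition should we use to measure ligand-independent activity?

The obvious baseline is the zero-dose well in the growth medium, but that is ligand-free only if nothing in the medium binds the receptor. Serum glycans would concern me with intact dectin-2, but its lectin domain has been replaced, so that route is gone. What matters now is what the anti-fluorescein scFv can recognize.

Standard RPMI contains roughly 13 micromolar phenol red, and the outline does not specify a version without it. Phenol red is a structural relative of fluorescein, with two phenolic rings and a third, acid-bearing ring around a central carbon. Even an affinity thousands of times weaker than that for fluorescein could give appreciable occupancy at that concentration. But that affinity is only a supposition, and would occupancy produce a signal anyway? Receptors that use FcRγ respond to clustering, so a hidden ligand would matter if it were multivalent, as a protein or cell labeled with fluorescein would be. Phenol red is a small, monovalent molecule that lacks fluorescein's rigid xanthene ring system, and nothing in your culture carries fluorescein until you add the conjugate. I therefore have no good reason to think the medium stimulates this receptor.

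Any activation by serum or by extra adaptor alone will also appear in the lines without the chimera, which you already have. Unconjugated BSA covers the carrier and should match the untreated cells.

I would take ligand-independent activity from the zero-dose wells in your usual RPMI with 10% serum, read after the same 16 hours as the dose series. Compare cells carrying only the receptor with parental cells, and cells carrying both constructs with the FcRγ-only line. The difference between those two increments shows how extra FcRγ affects signaling without ligand.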